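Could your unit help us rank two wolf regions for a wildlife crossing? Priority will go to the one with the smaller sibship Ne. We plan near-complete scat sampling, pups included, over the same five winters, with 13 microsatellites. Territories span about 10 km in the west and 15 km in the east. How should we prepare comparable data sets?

You'll need to thin relatives by distance, and your groups differ in size. A single filter setting can treat such data sets unequally, creating a difference that then looks biological.

A distance generous enough for the east would reach well into neighbouring western packs. Although removing more kin ought to raise Ne, estimates in thoroughly sampled wolves can fall by 35-45% between 10 and 25 km. The evidence is narrow and the reason unknown, but the west could win the crossing through an artefact.

We would remove first-degree relatives within each region's own territory width, 10 km and 15 km respectively, and repeat on either side to see whether the ranking holds. Send us both pack totals as well. Each approximates its region's demographic Ne, and we will check the estimates against them before ranking.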